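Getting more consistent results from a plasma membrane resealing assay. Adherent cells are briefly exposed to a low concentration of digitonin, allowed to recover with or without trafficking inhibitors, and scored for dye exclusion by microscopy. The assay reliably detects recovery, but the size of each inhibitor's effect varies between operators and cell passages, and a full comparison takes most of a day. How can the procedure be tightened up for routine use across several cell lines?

Standardize the injury first, since small differences in permeabilization can produce large differences in apparent inhibition. Digitonin acts on cholesterol, so its effective dose shifts with cell line, density, passage and reagent lot. I would move to a 96-well format with a calibrated dose for each line.

- Keep the cultures comparable. Seed counted cells the day before to reach 70 to 80% confluence, use one serum lot, and stay within about ten passages.

- Calibrate each line. Using single-use aliquots of one digitonin lot, try roughly 2 to 40 µg/mL for a fixed three to five minutes. Choose the lowest dose that permeabilizes about 80% of cells while letting most recover.

- Fix the handling. Use a multichannel pipette with set volumes, temperatures and wash timing. Injure without calcium, then recover at 37 °C with about 1.8 mM calcium, so repair has a defined start.

- Use one endpoint. Run a time course once per line and pick a point just before the plateau, often within 10 to 30 minutes. Then add propidium iodide and Hoechst, and image and count automatically.

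- Put controls on every plate. Include uninjured cells, injury with dye present, vehicle recovery, calcium-free recovery and each inhibitor without digitonin. Match solvent and pretreatment times, and spread triplicates across the inner wells.

Scale recovery between the calcium-free and vehicle controls, and reject plates whose initial injury falls outside a preset range, such as 70 to 90%. Track total cell counts too, because dead cells that detach make recovery look better. Check once per line that each inhibitor leaves the initial injury unchanged, especially any that affect cholesterol or insert into membranes, as chlorpromazine does. A drug tolerated alone might worsen digitonin damage and so appear to block repair. If initial dye entry rises, lower the digitonin for that drug and compare at matched injury.

Before adopting the protocol, have two operators run plates from the same seeding on three days. Different initial injury points to digitonin handling, while different recovery points to washes or temperature. With inhibitor plates prepared ahead, a run should take two to three hours. If imaging remains the bottleneck, a plate reader suits screening, with hits confirmed by microscopy.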